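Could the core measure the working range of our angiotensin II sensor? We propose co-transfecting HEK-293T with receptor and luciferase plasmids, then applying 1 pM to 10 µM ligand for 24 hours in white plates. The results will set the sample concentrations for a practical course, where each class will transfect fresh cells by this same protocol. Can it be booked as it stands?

We pause over sensitivity measurements on newly transfected cells, since uneven gene uptake probably distorts the combined response. For this sensor, they can understate a stable line's sensitivity by two orders of magnitude or more, so anyone developing such a line should integrate the receptor before contemplating amplification.

That mistake depends on measuring in one format and working in another. Your students will use the very format that we test, so the transient EC50 is the one they need.

We can book it unchanged. We'll follow your protocol with triplicate wells and vehicle controls, fit independent runs, and report the concentrations that give graded responses above background.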